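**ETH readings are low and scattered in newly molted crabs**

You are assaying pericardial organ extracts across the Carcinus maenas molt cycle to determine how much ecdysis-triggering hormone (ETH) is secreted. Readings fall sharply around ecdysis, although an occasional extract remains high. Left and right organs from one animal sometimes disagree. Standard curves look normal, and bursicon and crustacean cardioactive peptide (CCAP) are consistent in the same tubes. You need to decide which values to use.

**Likely cause:** Some organs may lack their anterior and posterior bars. These lie beside the branchiocardiac veins and hold most of the ETH, while the ventral trunks hold almost none. Near ecdysis the organs are nearly transparent and tear readily, so losses cluster at that stage. An incomplete organ can read about twentyfold low, which 1 − (after / before) turns into 95% depletion without any secretion.

CCAP and bursicon run throughout the organ and can look normal despite this damage. Normalizing to them fixes nothing, and the twentyfold figure is too rough to serve as a correction.

**Remedy:**

1. Locate ETH and your reference by double immunolabeling of whole mounts. A valid recovery marker must share ETH's distribution.

2. Above all, record whether the bars are intact before each organ is extracted. Discard samples on that record alone, list discards by stage, and specify whether values are per organ or per pair.

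3. Measure the artifact by removing the bars from some intermolt organs and leaving others whole. A gap matching your stage difference means unscored extracts cannot show depletion.

4. Repeat the comparison with intact organs taken immediately either side of ecdysis. Reserve some for staining to look for retained but emptied terminals.

5. Assay finely staged hemolymph. Expect a peak near 2 nM just before emergence is complete and baseline within two hours. Check HPLC co-elution with synthetic ETH to exclude nonspecific signal.

6. Compare stores with concentration × hemolymph volume. At 2 nM, 10 ml holds 20 pmol. Because clearance is ignored, this tests plausibility only.

**If the organs were never inspected:** Present the amounts recovered, note that stage-dependent tissue loss could explain them, and omit any depletion or release percentage. Whether ETH stores truly fall at ecdysis is still unsettled.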